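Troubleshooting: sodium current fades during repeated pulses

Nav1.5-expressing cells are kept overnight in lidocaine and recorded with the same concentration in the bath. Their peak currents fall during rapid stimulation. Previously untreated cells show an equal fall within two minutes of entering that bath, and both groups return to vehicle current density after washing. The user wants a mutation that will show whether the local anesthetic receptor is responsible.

Use the standard F1760A mutant alongside wild type. Divide the final peak of each train by the first, with and without lidocaine, and expect much less drug-dependent fading in the mutant.

This choice can mislead when long incubation leaves extra current after washing. With mexiletine, such enhancement persists in F1760A and is better probed with Y1767A. Here, however, two minutes reproduces the entire effect, and washing reveals no surplus. The overnight exposure has added nothing detectable, so you are dealing with ordinary use-dependent block, for which F1760 is the right residue.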